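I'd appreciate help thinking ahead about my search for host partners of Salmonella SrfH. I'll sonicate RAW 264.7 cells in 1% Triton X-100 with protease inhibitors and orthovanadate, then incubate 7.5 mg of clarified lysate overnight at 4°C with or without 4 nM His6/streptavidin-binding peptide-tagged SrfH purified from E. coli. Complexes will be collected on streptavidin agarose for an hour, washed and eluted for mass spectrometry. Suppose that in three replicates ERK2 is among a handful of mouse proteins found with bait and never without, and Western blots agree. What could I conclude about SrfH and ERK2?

Let's trace the ways ERK2 could end up in our eluate. It could stick to agarose or streptavidin, but the no-bait sample contains the same beads and lysate. Background binding would have to favor the bait tubes all three times, and the Western blots show that its absence from controls isn't just the mass spectrometer missing peptides. We can set that aside.

Next we ask what comes in with SrfH. The control lacks the tag and any misfolded bait, either of which could collect proteins overnight. However, the tag is small, and at 4 nM we are adding only roughly 0.2 µg of bait per milliliter to 7.5 mg of lysate. That offers little surface for indiscriminate binding. If the bait were generally sticky, we would expect a long list dominated by chaperones, ribosomal proteins and cytoskeleton. Repeatedly finding one kinase among a handful of proteins fits selective binding much better. An unrelated protein with the same tag would check this, though we wouldn't expect it to overturn the result.

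Then we consider what lysis changes. Sonication and Triton mix compartments while leaving many complexes intact, so another host protein could bridge SrfH and ERK2, and we haven't shown that they meet in a living cell. That sets the scope of the claim without undermining the association.

We can conclude that SrfH reproducibly and selectively associates with ERK2 in macrophage lysate, directly or within a complex, making ERK2 a strong candidate host partner. The search is sound as planned. From there, we would use purified proteins to test direct binding, co-immunoprecipitation from infected cells to test association during infection, and phosphorylation assays to ask whether either protein affects the other.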